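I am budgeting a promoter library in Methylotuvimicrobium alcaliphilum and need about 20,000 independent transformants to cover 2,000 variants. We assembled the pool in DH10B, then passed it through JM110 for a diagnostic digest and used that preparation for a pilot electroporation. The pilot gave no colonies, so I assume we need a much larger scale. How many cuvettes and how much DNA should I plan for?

Repeat the pilot with DNA from your original DH10B pool before ordering anything. Passage through JM110 left the library without Dam and Dcm methylation, which can abolish transformation of this recipient. Scaling up that preparation could simply multiply your empty plates. DH10B supplies both marks, so regrow enough of that stock to preserve diversity and extract the library from it.

Pulse it alongside a known replicating vector from DH10B and a no-DNA control. Support for the host effect is still slim, and one cuvette with an equal mass of JM110 DNA will help you check it.

Over about three runs, calculate efficiency as colonies / (micrograms of DNA × fraction plated), confirming a sample by PCR. Divide 20,000 by that efficiency to estimate total micrograms, then divide by the pilot dose to get the number of cuvettes. Allow extra, because cells that divide during recovery inflate the apparent number of independent clones.

If you have an IncP backbone and wild-type cells, and the budget remains impractical, test a recipient cured of its potentially competing native plasmid.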